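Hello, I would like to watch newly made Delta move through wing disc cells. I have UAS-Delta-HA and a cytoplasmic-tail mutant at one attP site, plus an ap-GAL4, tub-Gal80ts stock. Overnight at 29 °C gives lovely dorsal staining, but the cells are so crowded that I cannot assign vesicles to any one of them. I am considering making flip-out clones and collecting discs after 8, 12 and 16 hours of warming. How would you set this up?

Most people wait eight hours or more because strong expression takes that long or longer. The flaw is that detectable expression can start much sooner, so by your first sample the earliest protein may have completed its journey. With Notch under hh-GAL4, two hours can yield isolated positive cells whose protein is still in the endoplasmic reticulum. If Delta behaves similarly, you will not need clones.

Keep the crosses at 18 °C, then give the larvae two hours at 29 °C. Fix a portion straight away. Put the rest back at 18 °C and fix portions one, two and four hours later, handling wild type and mutant side by side.

Do not judge the first sample by a glance at low power. Hunt through the dorsal compartment with a high-power objective, collecting stacks from apical to basal, and use ventral cells for background. You are looking for lone cells with dots around the nucleus. Reduce the warm period if they form patches, and extend it if there are none.

Stain for Calnexin at the outset, since those dots are easily misread as endosomes. For later samples, borrow the Notch schedule as a first guess: Golgi at one hour (Golgin84), apical membrane at two (compare with endogenously tagged protein, if you have it), and endosomes at four (Rab5 and Rab7). Include a DNA stain to locate nuclei, although the nuclear signal expected from cleaved Notch need not apply to Delta. Make sure wild-type protein passes through the compartments in order before interpreting the mutant.

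Your familiar overnight pattern may not develop after so brief a pulse. To study removal from the membrane, start instead from roughly 14 hours of induction and 28 of chase.

The supporting observations are qualitative and limited to Notch with one driver, so recalibrate for your protein, driver and Gal80ts dose. Expect to resolve major trafficking defects, while subtle rate changes remain open.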